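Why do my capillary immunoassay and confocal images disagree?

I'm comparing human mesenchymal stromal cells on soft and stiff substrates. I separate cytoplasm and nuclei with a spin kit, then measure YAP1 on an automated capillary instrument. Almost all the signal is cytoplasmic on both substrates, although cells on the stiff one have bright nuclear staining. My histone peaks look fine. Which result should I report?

Hold off, because YAP1 may have leaked during lysis, which neither your detector nor histones would reveal. Ordinary fractionation usually tracks localization, but your mismatch warrants crosslinking first. Incubate rinsed, intact cells in 1 mM DSP, a cleavable crosslinker, for 30 minutes. Quench with Tris, lyse with 6 M guanidine, rinse the pellet thoroughly and reduce with DTT. This should preserve chromatin-associated YAP1 while clearing actin. Leakage differs among labs without a known cause, so run samples with and without DSP and see whether the stiffness trend matches your images.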